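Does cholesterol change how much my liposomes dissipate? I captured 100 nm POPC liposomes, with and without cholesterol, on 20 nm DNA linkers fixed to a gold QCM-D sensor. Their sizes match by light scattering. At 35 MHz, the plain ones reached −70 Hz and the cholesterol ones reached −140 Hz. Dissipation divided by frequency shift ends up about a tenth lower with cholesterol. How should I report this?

For tethered liposomes, |Δf| is proportional to coverage, but ΔD grows only as about coverage^0.85. Doubling the binding therefore lowers your ratio by a tenth, which could explain your whole effect. Extrapolating to zero won't rescue it, because the ratio never levels off at measurable coverage. That procedure suits directly adsorbed particles.

Zero both signals just before capture, confirm that log ΔD against log |Δf| has a slope near 0.85 for both samples, and fit ΔD = a|Δf|^0.85 to each binding phase. Compare a, reporting its units, exponent and fitting range.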